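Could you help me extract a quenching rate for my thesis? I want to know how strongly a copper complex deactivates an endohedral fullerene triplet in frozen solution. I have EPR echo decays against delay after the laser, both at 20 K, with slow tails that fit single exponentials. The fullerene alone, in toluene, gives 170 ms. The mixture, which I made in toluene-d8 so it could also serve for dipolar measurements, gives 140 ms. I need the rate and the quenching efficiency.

The usual first move is to subtract the reciprocals, giving k_q = 1/0.140 − 1/0.170, about 1.3 s⁻¹, and an efficiency near 18%. That could be only half the true answer, because your reference is in a different matrix.

Solvent deuteration alone can slow the decay of a long-lived triplet, including one with no hydrogens. The shift can be around 1 s⁻¹, as large as the quenching you just calculated. If your reference lived a third longer in toluene-d8, near 230 ms, the rate would approach 3 s⁻¹ and the efficiency 40%.

That correction is too weakly established to put in a thesis, so make the missing control. Prepare the fullerene alone in toluene-d8, matching the mixture's fullerene concentration, degassing and freezing. At 20 K and 0.5 Hz, collect delays out to 1.5 s. Fit the slow absorptive component, making sure polarization loss is much faster, and confirm the result at 0.25 Hz.

With this lifetime as τ₀, report k_q = 1/τ_mixture − 1/τ₀ and efficiency = 1 − τ_mixture/τ₀, stating that both samples used deuterated solvent.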